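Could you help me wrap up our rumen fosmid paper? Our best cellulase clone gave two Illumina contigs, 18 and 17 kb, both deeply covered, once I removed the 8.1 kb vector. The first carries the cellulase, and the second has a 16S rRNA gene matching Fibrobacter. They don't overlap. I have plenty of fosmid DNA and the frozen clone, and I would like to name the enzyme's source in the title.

Two contigs can come from one insert with an assembly gap, or from two independent fragments ligated into a circle with two backbones between them. Short reads merge those backbones, and trimming conceals the arrangement. Your alternatives measure about 43 and 51 kb, both packageable, so the 16S gene cannot yet identify the cellulase's owner.

1. Restreak the clone and prepare fresh DNA.
2. While it grows, inspect the untrimmed reads. Four contig ends touching vector, rather than two, suggest separate inserts or mixed clones. This is an unvalidated clue.
3. Put your main effort into long-read sequencing. Keep vector in the assembly, and demand reads passing through every complete backbone into unique DNA at both ends.
4. Digest with an enzyme that cuts only once per backbone and spares the inserts. Expect one fragment or two, totaling the assembled size.

If the contigs join directly, you can use the 16S evidence. If vector divides them, classify the cellulase contig alone and subclone the gene to verify activity. Leave Fibrobacter out of the title until you know.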